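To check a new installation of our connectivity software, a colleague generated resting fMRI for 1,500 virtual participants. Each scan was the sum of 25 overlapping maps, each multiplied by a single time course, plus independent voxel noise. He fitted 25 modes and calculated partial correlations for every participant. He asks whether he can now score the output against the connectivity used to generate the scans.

Yes, he can go ahead with 25 modes.

A fit this coarse becomes a concern when broad networks contain parts with different time courses, as they do in real brains. Combining those parts probably introduces spurious edges. That is the reason for trying 100–150 modes in stochastic PROFUMO on large human cohorts, where the added modes can represent the parts separately.

Here, however, each map was multiplied by exactly one time course. There are no distinct subcomponents to combine, and the fitted dimensionality already equals the number of sources. Additional modes would have no further signal to recover.

He should confirm that all 25 modes are present, pair them one to one with the generating maps, and align their signs. He should then calculate partial correlations from the true and recovered time courses with the same regularisation, apply z = atanh(r), and compare the upper triangles for each participant. This will answer his installation question, although it will not establish a suitable dimensionality for real scans.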